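At a glance, I'd have said that yeast tighten a sheet of gut cells, since its electrical resistance goes up. But harmless and harmful yeast both do this, possibly just by lying on top, and the increase can mask failing junctions. Dye leakage is the better measure.

I'd also have trusted two silencing RNAs that both activate the energy sensor AMPK in fly neurons. Yet one with no target can do so too, perhaps by occupying the silencing machinery. In both stories, merely adding the agent moves the signal.

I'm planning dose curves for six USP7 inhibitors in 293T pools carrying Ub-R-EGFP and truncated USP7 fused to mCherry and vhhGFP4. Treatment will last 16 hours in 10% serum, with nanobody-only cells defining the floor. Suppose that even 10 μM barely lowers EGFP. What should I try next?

Something stays attached to my reporter whether it is working or not, and any signal due to attachment will survive inhibition. The fusion could be masking lost catalysis as yeast mask lost sealing. My floor, like flies with no silencing RNA, leaves out too much. Trying more compounds would resemble trying that second RNA, and I'd end up discarding them all.

On this tight nanobody, dead USP7 does stabilize the reporter almost completely, above nanobody alone, though shielding is only a proposed explanation. I needn't abandon my readout as the yeast workers must. I'll rebuild with vhhGFP4 R35Q, which binds more weakly but still recruits, and check active, dead and enzyme-free versions at matched mCherry. Then I'll titrate FT671 for 16–24 hours, looking for a window approaching twentyfold and an IC50 around 14 nM before returning to my six.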